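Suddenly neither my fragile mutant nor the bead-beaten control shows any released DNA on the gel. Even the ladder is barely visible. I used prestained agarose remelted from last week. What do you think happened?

My best bet is that the stain in the remelted gel has faded. The ladder doesn't depend on lysis, so its faintness points to detection, and this gel can't tell you anything about your mutant yet.

1. The dye probably deteriorated with storage, light and reheating, especially if it is a SYBR type. Soak this gel for 30 minutes in fresh stain, such as 0.5 µg/mL ethidium bromide, 1x SYBR Safe or 3x GelRed. If the ladder brightens, you have your answer.
2. The imager may have the wrong filter or exposure, or a failing lamp. If restaining doesn't help, try another transilluminator or image a colleague's good gel.
3. The run or ladder may be at fault. Check that the tracking dye is still on the gel and moved the right way, then repeat with fresh buffer and a new ladder aliquot.

For the next run, cast fresh 0.8% agarose, add stain once it cools to about 60 °C, and load about 500 ng of ladder beside your leftover samples. If you like to remelt agarose, store it without dye.

If the ladder recovers but the bead-beaten lane stays blank, measure that lysate with a fluorescent DNA assay and prepare it again on ice with 10 mM EDTA to limit nucleases. Expect a smear, since beating shears DNA.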